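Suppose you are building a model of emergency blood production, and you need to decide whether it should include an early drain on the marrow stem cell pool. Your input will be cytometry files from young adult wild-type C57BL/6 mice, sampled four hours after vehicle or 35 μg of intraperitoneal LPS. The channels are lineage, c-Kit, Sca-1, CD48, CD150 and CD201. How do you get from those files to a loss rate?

First, define the pool as Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ in both arms, with no CD201 requirement. Why? Four hours into this challenge, that population is as numerous as before, but its CD201 signal is much weaker. Insist on CD201 and your model will turn weaker staining into a rate of death or exit that you haven't demonstrated. Letting CD201 stand in for Sca-1 risks the same mistake. So carry CD201 percentage, positive count and brightness as their own observations, and fit net change in the phenotypic pool to the conventional count.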